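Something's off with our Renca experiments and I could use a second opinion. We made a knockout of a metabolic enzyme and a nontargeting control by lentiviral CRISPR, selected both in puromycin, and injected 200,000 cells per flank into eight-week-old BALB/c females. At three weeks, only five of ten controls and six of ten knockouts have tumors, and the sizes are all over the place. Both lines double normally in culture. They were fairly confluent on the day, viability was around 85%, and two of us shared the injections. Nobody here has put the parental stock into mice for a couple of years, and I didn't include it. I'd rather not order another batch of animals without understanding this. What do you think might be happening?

My best bet is immune rejection of Cas9 or the puromycin resistance protein, since both lines carry the vector and struggle equally.

1. Rejection fits especially well if nodules appeared and then shrank. Remake the lines with transient Cas9 RNP, or use Cas9-tolerant BALB/c hosts. Failing that, pilot one 200 µg intraperitoneal dose of anti-CD8 at implantation against isotype. It may improve take, with CD8 cells returning in about three weeks, but could mask immune effects of your knockout.
2. Confluent cells and a modest dose could give patchy takes. Use 500,000 to 1 million log-phase cells above 90% viability, and check your records by injector and injection order.
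3. The stock may have drifted or acquired mycoplasma, so test and authenticate it before ordering mice.

Then compare parental and control cells in five BALB/c each, with one injector, plus control cells in three NSGs. If controls fail only in BALB/c while parental cells grow, it's rejection. If everything fails, replace the stock.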